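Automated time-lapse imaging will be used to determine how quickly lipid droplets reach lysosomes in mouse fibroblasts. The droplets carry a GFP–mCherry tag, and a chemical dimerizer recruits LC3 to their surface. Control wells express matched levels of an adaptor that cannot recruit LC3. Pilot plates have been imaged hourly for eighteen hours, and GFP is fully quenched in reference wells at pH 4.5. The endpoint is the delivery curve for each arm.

The standard analysis counts red-only droplets, which assumes that lysosomes quench GFP equally well throughout the run. Accumulating lipid can weaken acidification, so delivered droplets may stay green, especially in late induced wells. The reference wells cannot test this.

We will therefore measure detection in both arms at each reported time. Parallel live wells will carry spectrally separate LAMP1 and neutral lipid labels, and enclosure in confocal stacks will define delivery. A droplet will be positive when its background-corrected mCherry/GFP ratio exceeds the 99th percentile in neutralized cells. Residence will equal (p − b)/(s − b), where p, s and b are the positive fractions of all, enclosed and free droplets. Enclosure counts will replace this estimate wherever s approaches b. Because supporting evidence is largely limited to tethered cell lines, we will retain simple thresholding if s stays high.

We will also assay surface LAMP1 on intact cells and triglyceride in cells and serum-free medium after about six hours. If these indicate exocytosis, we will state that the curve understates cumulative arrival.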